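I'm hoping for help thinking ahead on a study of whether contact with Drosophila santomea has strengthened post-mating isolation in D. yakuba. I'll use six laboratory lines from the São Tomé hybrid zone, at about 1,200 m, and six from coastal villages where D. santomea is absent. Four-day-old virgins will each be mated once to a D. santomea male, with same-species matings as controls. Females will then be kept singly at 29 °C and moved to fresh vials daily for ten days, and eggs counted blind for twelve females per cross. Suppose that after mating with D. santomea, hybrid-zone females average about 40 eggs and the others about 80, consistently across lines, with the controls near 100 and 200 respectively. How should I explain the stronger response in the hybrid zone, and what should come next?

Each group must first be compared with its own control. Hybrid-zone females lay 40/100 and coastal females 80/200, so both retain 40% of their normal output after mating with D. santomea. The hybrid-zone females simply lay half as many eggs whichever male they mate with.

That baseline difference may reflect the collection sites, because coexistence is completely confounded with altitude. Flies from 1,200 m come from a cooler habitat, and 29 °C is near the upper range for reproduction in D. yakuba. Ten days at that temperature could plausibly halve egg output in less heat-tolerant lines, although an inherent difference in fecundity could do the same. Consistency across lines does not separate these explanations, since all six share the highland origin. Heat could also affect sperm storage and survival, so the ratios might differ under milder conditions.

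There is therefore no stronger response to explain. Both groups show a 60% reduction, giving no evidence of reinforcement under these conditions, though not excluding it at natural temperatures. The next step is to repeat both types of cross at about 21 to 24 °C alongside 29 °C, testing the interaction between female origin and male species on a proportional scale, with line as the unit of replication. Hatch rates and sperm retention would measure isolation more directly, and highland lines from places without D. santomea would separate altitude from contact. Reinforcement would be supported if hybrid-zone females showed a lower heterospecific-to-conspecific ratio than both kinds of allopatric female.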